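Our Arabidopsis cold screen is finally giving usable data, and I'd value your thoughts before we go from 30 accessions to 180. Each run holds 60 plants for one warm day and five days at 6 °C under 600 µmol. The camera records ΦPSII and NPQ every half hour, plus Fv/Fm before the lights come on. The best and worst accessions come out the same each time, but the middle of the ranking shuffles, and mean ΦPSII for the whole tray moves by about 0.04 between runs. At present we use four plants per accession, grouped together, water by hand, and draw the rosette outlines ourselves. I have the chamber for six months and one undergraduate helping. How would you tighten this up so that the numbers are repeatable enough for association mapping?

I would change the layout first, because grouping plants confounds accession with position. Put one plant per accession in each of four separate runs, in randomized incomplete blocks, with the same six checks in every run. With 54 test plants per run, that takes 14 weekly runs, leaving time for a pilot and repeats. Fit run and position in a mixed model and map on the adjusted means. That handles the 0.04 shift, though similar accessions will always shuffle somewhat.

Next, standardize plant age and cooling start time, water to a set pot weight, and map light and leaf temperature across the tray. Automate the outlines by thresholding the Fm image in PlantCV or Fiji, with your student checking the masks.

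I would also drop to hourly imaging, since more frequent saturating flashes can inhibit Arabidopsis over days of cold, bright light. The safe interval is uncertain, so use the pilot to compare hourly imaging with plants measured only before dawn, and measure less often if the hourly plants end with lower Fv/Fm. If you split NPQ into fast and slow components, keep the daytime dark periods near two minutes, as longer ones can add stress. Skip night flashes apart from the predawn reading.

Choose a few traits in advance, such as mean ΦPSII over days three to five, with the warm day as a covariate. Treat NPQ cautiously, because predawn Fm stays quenched in the cold. Estimate heritability after two replicates, and if it is low, spend your spare weeks on a fifth.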